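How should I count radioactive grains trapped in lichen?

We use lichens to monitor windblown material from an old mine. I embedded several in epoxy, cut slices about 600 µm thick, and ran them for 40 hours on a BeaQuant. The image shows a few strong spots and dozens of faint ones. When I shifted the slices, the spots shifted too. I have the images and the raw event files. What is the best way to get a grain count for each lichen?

Best answer: Check each spot's timing before counting it. In slices thicker than about 100 µm, surface air pockets can create faint, nonradioactive spots. They travel with the slice, so they pass your shifting test, and energy spectra cannot reliably identify them.

Split the whole run into about 25 equal intervals and plot each spot's share of counts per interval. Long-lived grains stay level within counting noise. Air pockets typically climb for roughly 4–10 hours and then plateau, while dust and electronic discharges fade. Count the level spots, and list probable artifacts and spots too faint to judge separately.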